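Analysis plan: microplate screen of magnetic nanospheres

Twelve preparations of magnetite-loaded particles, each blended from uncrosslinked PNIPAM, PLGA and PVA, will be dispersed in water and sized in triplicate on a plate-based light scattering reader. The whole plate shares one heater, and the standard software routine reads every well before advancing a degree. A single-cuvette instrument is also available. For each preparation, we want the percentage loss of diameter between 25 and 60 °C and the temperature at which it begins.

Shrinkage will be measured with one uninterrupted rise from 25 to 60 °C, and the transition will be located in a different run. Reading 36 wells at every degree would take the plate very slowly through the collapse near 32 °C. Particles of this kind finish larger after slow heating. A diameter that would fall by about half after a jump hardly moves at 0.1 °C/min, so the standard routine could make responsive preparations look like failures.

The work will proceed in this order.

1. We will check how fast liquid in a well warms with intermediate readings switched off. About 13 °C/min is a rate that works in water, though it is neither a cutoff nor an optimum. If the plate can only warm slowly, the jumps will be done in the cuvette instrument.
2. All preparations will be diluted to a common concentration and measured at 25 °C.
3. Samples will be heated straight to 60 °C, given 30 seconds to equilibrate and measured again. The achieved rate and each reading time will be logged.
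4. Samples will be cooled to 25 °C and remeasured to confirm recovery of their original distributions.
5. Percentage shrinkage will be calculated for each replicate as 100 × (cold diameter − hot diameter) / cold diameter. The heating rate will appear beside every value, because the result is specific to it.
6. Both diameters will use the same declared weighting. Free chains assemble into globules when heated and can drive intensity and volume results in opposite directions.
7. A fresh plate will be read at 1 °C intervals from 30 to 36 °C to locate the transitions. Its diameters will be excluded from the shrinkage calculation.

Preparations will be ranked on the jump measurements alone, with transition temperatures listed in their own column.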